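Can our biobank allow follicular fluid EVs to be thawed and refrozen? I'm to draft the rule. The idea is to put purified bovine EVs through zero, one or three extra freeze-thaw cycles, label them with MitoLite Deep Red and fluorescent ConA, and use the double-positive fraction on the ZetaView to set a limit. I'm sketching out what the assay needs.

To see a decline, I need a trustworthy baseline. Putting the dyes in together would erase most or all MitoLite positives even in the control, leaving no way to detect freezing damage. Staining in two stages retains something like two thirds to all of each color. I'll therefore incubate every sample with MitoLite, then add ConA later to the same tube, with identical timing throughout. I'll compare each channel's positive fraction with its single stain on the control material, and base the storage rule only on samples stained in that order.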